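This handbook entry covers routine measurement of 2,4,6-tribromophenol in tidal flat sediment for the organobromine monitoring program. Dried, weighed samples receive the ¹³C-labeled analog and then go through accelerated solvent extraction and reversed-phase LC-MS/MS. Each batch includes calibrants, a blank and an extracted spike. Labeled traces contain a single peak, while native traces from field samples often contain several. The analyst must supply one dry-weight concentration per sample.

1. Integrate only the native peak that coelutes with the label in the same injection. This identifies the target even when matrix shifts its retention. An earlier peak belongs in the total when measuring 6'-OH-BDE 100, whose native and labeled forms both convert to another OH-pentaBDE, more extensively after accelerated solvent extraction. Here the target is tribromophenol and the extracted label shows no second peak, so there is no product to add.

2. Check the confirmation transition against the calibrants, because marine sediment contains many other brominated substances.

3. Divide the native area by the labeled area to obtain R. The ratio compensates for losses and ion suppression shared by the two forms.

4. Regress calibrant R on the native/labeled concentration ratio to obtain slope a and intercept b. Then use C = [(R − b)/a] × M/W, with M as nanograms of label and W as grams of dry sediment, to put all samples on the same basis.

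5. Record the blank and spike recovery with the results, since these reveal contamination or bias that the ratio cannot remove.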